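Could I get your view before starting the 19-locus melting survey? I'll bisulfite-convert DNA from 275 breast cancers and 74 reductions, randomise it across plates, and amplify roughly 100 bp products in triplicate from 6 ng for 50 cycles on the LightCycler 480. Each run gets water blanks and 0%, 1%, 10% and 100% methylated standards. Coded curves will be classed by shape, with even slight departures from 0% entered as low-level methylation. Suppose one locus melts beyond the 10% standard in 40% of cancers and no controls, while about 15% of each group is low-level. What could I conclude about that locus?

Six nanograms contains about 1,800 copies of a locus, and bisulfite damage and cleanup may leave roughly a few hundred amplifiable ones. At 1% methylation, a well then receives only a handful of methylated molecules, and fifty cycles cannot recover what was never sampled. Incompletely converted molecules also retain cytosines and melt high, while your 0% standard may convert more cleanly than tissue DNA. Slight departures could therefore be trace methylation, conversion failure or ordinary curve variation, which water blanks cannot distinguish.

Those effects are large enough to undermine the low-level category, but are unlikely to explain the stronger signal. At 10%, there should be tens of methylated templates per well. Conversion failure would have to be substantial in about 110 cancers and none of 74 controls, and would probably show up across your other loci in the same samples.

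Amplification can favour methylated or unmethylated templates, but your standards largely share that bias. Partly methylated molecules and their heteroduplexes melt differently from mixtures of fully methylated and unmethylated DNA, so the threshold is only semiquantitative. That affects the percentage assigned more than the separation between groups.

Finally, reductions contribute less epithelial DNA than cancers, which could dilute a normal epithelial mark. However, a mark strong enough to exceed 10% in tumours should usually register in reductions with an assay resolving 1%. About 85% of yours would look unmethylated, making this an unlikely main explanation.

You could conclude that the locus shows cancer-associated hypermethylation in about 40% of these tumours. At the 10% threshold, sensitivity is about 40% and observed specificity against reductions is 100%, with a lower confidence limit of roughly 95%. Report the low-level calls separately as non-discriminating, and don't treat them as proven methylation or an early cancerous change without sequencing confirmation.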